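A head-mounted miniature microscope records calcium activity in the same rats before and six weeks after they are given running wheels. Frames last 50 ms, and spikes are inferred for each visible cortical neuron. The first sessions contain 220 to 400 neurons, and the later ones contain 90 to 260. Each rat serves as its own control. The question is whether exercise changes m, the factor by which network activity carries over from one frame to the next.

Estimate m from the same, sufficiently large number of neurons in every session. The reason follows from how the counts arise.

In a stationary branching network with input h, E[A(t+1) | A(t)] = m·A(t) + h. Iterating gives a regression slope of m^k at lag k. If each spike is detected independently with probability p, every lagged covariance is multiplied by p², and the variance changes by a factor unrelated to lag. Hence r_k = b·m^k, and sampling alters only b.

The microscope violates that premise, because it always sees the same cells and sums their spikes over each frame. Sampling can then alter the fitted m too. The algebra does not give the error's size, but expect underestimation, severe below roughly 100 neurons. Pairing cannot remove it, since losing cells mimics a decline within each rat.

Therefore, refit random subsets of several sizes and plot m against size. Blind to session, choose one plateau count, provisionally at least 125, and average repeated draws there. Exclude and report rats lacking that count in either session. The threshold comes from one model and matching is untested, so verify the change at other counts.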